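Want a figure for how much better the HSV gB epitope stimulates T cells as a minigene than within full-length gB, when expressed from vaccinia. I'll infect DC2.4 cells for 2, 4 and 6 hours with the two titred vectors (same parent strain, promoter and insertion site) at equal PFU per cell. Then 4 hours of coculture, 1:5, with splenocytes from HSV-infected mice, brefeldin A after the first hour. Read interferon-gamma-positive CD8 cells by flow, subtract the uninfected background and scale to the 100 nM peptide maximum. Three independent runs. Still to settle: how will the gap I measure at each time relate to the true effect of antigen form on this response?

The first thing that could distort the gap is a difference between the stocks, since equal PFU doesn't guarantee equal infection, and repeating runs with the same stocks won't average that out. However, your vectors share a parent, promoter and insertion site, so they should enter cells and affect general presentation much alike. Titration error is usually within roughly twofold. At a multiplicity that infects most cells, say 5 to 10, that changes the number of presenting cells little, and it would mainly matter if the gap were small. A minigene bypasses most processing and should supply far more peptide early on. Staining for a vaccinia antigen would be an easy check on the match.

The other consideration is saturation. Once nearly all the gB-specific T cells respond, extra peptide adds no more positive cells, so full-length gB can catch up while still presenting less. That would matter if you wanted a fold difference in peptide-MHC, but you are asking about the T cell response, and the plateau is a real part of that response.

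I would therefore take the gap at each time as a fair estimate of the effect of antigen form under these conditions, with no reason to expect a consistent bias. It will probably favour the minigene most clearly early and narrow as the responses approach the peptide maximum. Report it for each time in percentage points of that maximum, noting that presentation continues for at least the hour of coculture before brefeldin A.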